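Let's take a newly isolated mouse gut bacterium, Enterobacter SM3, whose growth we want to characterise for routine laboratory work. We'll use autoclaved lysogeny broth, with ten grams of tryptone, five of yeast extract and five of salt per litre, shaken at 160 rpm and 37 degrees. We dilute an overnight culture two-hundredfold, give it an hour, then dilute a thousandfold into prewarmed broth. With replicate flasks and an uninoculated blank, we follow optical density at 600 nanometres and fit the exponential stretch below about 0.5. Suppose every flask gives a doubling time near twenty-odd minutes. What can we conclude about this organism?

We first consider what the fitted stretch represents. Our two dilutions total 200,000-fold, so the cells pass through roughly ten doublings before they are dense enough to measure, ample time to leave stationary phase behind. Below about 0.5, optical density follows biomass reasonably well, and agreement among the flasks tells us that the rate is repeatable.

Could the strength of the broth be holding that rate down? For this to matter, nutrients would have to be scarce during the stretch we fit. We have fifteen grams per litre of tryptone and yeast extract, while a culture at an optical density of 0.5 contains only roughly 0.2 grams of dry cells per litre. Only part of the broth is readily used, and favoured nutrients may begin to dwindle near the top of our range, but they are plentiful through most of it. A somewhat stronger or weaker broth would mainly alter when growth slows and how dense the culture finally becomes. Besides, twenty-odd minutes is already near the fastest that enteric bacteria manage in rich media, which leaves little room for a hidden shortage.

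We conclude that SM3 grows rapidly in standard lysogeny broth with shaking at 37 degrees, doubling in twenty-odd minutes, much like laboratory E. coli. We can plan routine work around that figure, allowing roughly 70 to 90 minutes for each tenfold increase during exponential growth.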